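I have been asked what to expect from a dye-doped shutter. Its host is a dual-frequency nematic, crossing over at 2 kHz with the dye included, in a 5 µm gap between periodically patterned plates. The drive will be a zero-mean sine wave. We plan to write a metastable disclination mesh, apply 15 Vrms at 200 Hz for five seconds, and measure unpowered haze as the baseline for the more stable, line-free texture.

Charge building up from a DC bias would be most people's worry, but this waveform has none.

I am less comfortable that we impose order with the field on and measure with it off. A system stuck behind an energy barrier can yield to a push and then slip back, probably because enough of its earlier arrangement survives to guide it. Our push tips the bulk upright, and the mesh is what might survive. Undoped patterned cells can regrow part of their grid this way. With dye I can only suspect it, but I expect a baseline that is erratic and too hazy, which we would blame on the dye.

So I won't count on 200 Hz alone, even at higher voltage. The known fix in undoped cells is to pass through the crossover first, where the director fluctuates strongly and lines break up. I'll try 8 Vrms, sweeping from 6 kHz to 1 kHz over tens of seconds, holding there until the cell is upright and clear of lines, and switching off. Before accepting any haze value, I'll examine several relaxed resets without polarizers, and slow the sweep if mesh remains.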